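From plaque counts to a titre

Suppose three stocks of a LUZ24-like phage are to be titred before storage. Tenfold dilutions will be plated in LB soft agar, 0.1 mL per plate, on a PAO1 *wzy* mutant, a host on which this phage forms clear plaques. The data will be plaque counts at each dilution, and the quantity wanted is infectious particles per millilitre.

Each plaque begins with one infectious particle. Plating volume V at dilution d therefore gives, on average, N = titre × V × d plaques, so titre = N/(V × d).

Selecting mutants demands more, because sensitive cells must be eliminated. Some LUZ24-like phages achieve that on ordinary PAO1 in acetate minimal medium but not in LB. Labs' results differ, so selections warrant checking both media against phage-free controls.

Here only plaques are needed, and the *wzy* host gives clear ones. Stay with LB, count plates with about 30–300 plaques, and report N/(0.1 × d) PFU/mL.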